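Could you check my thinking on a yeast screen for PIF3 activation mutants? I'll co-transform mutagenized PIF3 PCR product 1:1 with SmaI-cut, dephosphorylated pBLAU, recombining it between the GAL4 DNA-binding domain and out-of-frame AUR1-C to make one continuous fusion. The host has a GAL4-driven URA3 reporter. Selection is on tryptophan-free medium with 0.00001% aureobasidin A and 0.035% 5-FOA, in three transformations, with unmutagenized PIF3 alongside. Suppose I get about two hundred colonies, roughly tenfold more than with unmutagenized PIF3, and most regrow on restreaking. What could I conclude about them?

The key detail is that AUR1-C starts out of frame. Empty vector would leave URA3 off and survive 5-FOA, but uncut or cleanly reclosed plasmid makes no resistance protein, so aureobasidin removes it. Rare frame-restoring junctions would arise equally with unmutagenized PIF3, and that control puts total background at roughly twenty of your two hundred colonies.

Your thinking holds. The tenfold excess and regrowth indicate that most colonies carry mutagenesis-dependent PIF3 variants with reduced activation in yeast. Because resistance requires translation through PIF3, these should be mainly full-length missense variants, with stops and frameshifts largely excluded. Sequence the inserts, look for clustered substitutions, and retransform representatives to confirm the responsible changes.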